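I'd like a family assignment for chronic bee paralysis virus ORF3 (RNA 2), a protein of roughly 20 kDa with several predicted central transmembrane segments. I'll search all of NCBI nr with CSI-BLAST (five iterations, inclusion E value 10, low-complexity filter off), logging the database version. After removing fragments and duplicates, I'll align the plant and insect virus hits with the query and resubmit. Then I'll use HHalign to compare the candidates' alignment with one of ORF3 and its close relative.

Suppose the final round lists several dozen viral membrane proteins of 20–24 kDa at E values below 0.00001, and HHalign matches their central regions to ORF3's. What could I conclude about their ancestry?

I first ask what makes these E values trustworthy. The statistics suit proteins of fairly ordinary composition, typically soluble globular ones, and iteration assumes that the profile contains only real homologs. ORF3 is short and dominated by transmembrane segments. Unrelated membrane proteins share runs of leucine, isoleucine, valine and phenylalanine, often with similar spacing, simply because they must cross a bilayer.

With inclusion at E = 10 and filtering off, I would expect some such proteins to enter in the first rounds. Once included, they help build the profile that scores them, so they and their relatives can return with tiny E values. One chance admission can recruit a whole family. This effect can span many orders of magnitude, easily enough to produce values below 0.00001. Selecting the plant and insect virus hits and resubmitting their alignment reinforces it.

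Does HHalign rescue the inference? The candidates were chosen for resembling ORF3, and the match covers the central hydrophobic region, exactly where convergence is expected. ORF3 and one close relative also make a shallow profile, and a pairwise comparison does not show how well unrelated membrane families would score. The similar lengths are mildly encouraging, but small viral membrane proteins are common, and dozens of mutually related hits may represent just one questionable link.

I could therefore call these candidate homologs, but I could not yet conclude common ancestry or assign ORF3 to their family. They may be related, and deciding requires an independent test. I would record each group's E value before it first entered the profile, rerun at about 0.001 with composition correction, and search reciprocally from a candidate profile built without ORF3. I would then compare that profile against a full profile database and hydrophobicity-matched decoys. Recovery of ORF3 above those decoys, with conserved polar motifs or similarity outside the helices and compatible gene context, would justify the assignment.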